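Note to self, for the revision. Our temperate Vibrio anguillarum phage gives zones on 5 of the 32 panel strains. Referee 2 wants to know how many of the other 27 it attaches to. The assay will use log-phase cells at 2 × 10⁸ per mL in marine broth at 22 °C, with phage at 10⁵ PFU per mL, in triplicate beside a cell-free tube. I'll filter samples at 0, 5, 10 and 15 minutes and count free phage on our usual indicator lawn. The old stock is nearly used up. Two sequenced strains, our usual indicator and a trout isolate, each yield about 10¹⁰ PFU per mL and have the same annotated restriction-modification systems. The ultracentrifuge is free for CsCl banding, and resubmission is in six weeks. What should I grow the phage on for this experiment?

We will be counting anything that passes the filter and makes a plaque on the indicator, and calling its disappearance attachment. So the propagation host matters if it changes how our phage binds or adds something else that plaques.

Could host methylation mislead us? Matching annotations don't guarantee matching modification, but restriction acts after DNA enters a cell, and by then the particle has already left the free pool. The survivors are all plated on the same lawn, so a constant plating penalty cancels against the cell-free tube. What about receptor fragments or bacteriocins in a crude lysate? Going from 10¹⁰ to 10⁵ PFU per mL dilutes them 100,000-fold, so banding buys us little.

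Resident prophages are harder to dismiss, since either host could release them into our stock. One from the trout isolate might plaque on the indicator and, if abundant, hide the loss of our phage. CsCl would not reliably separate the two. One from the indicator should be invisible, because a lysogen is normally immune to its own phage. We have no evidence that the trout isolate sheds anything, but with equal yields we gain nothing by taking that risk.

The same concern applies to the 27 test strains, whichever stock we use. At 2 × 10⁸ cells per mL, just one released particle per 2,000 cells would equal our input. If those particles plaqued on the indicator, a strain that binds our phage could look as though it doesn't. The cell-free tube would never reveal this, whereas filtrate from cells alone would, for one extra plate per strain.

We can be confident in growing the phage on the usual indicator and using the filtered lysate without CsCl banding. Alongside the assay, we'll plate a filtrate from each test culture incubated for 15 minutes without added phage.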